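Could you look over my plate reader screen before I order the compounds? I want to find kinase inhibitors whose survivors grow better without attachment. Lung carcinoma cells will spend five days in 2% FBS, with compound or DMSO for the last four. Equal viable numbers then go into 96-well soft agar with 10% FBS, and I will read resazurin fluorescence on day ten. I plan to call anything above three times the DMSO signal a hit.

Add DMSO cells precultured in 10% FBS to every plate, and keep your 2% controls too. Several days in low serum can suppress later agar growth, and serum in the gel may not rescue it. A fluorescence readout inherits that depressed baseline, so a compound that merely preserves normal growth could become your best hit.

The evidence for this comes from a single line, so start with a pilot. Seed untreated cells directly into 2% or 10% FBS, harvest identically after five days, and embed equal viable numbers. Check under the microscope that the signal reflects colonies. If both grow alike, your matched controls suffice.

If only the full-serum cells grow well, retain both controls and retest hits against DMSO at each serum level. Subtract cell-free gel blanks, then calculate compound minus DMSO signal within each level. Drop the threefold cutoff, because ratios are unstable near background.

An increase at both levels supports a broader gain. Describe compounds that beat only the 2% control as increasing growth after low-serum culture.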